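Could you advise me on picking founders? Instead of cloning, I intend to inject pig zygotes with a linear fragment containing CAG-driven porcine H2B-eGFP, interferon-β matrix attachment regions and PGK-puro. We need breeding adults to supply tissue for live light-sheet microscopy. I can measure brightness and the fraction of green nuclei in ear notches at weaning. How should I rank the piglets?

Change the construct before making any. Pigs carrying it can label beautifully, then develop severe tremor, ataxia and hind limb lameness at three to five months. Which component is responsible remains uncertain, but cloning isn't the cause, so injection is no escape.

Use Cas9 and 1 kb homology arms to place only IRES-H2B-eGFP in the 3′ untranslated region of ACTB, preserving the stop codon and polyadenylation signal. Heterozygotes are fertile and spared this disease, and their cultured cells image well at about half the CAG brightness. Choose founders with both junctions correct and one wild-type allele, and expand only after they reach adulthood healthy.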